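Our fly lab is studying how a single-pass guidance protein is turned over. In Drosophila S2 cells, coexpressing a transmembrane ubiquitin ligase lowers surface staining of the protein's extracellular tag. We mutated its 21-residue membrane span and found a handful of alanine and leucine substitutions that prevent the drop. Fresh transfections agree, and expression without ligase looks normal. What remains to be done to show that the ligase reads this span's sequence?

A membrane span can be spoiled by a point mutation even when none of its native side chains is needed. Reproducibility and normal expression do not exclude this. Altered tilt, register, oligomerization or localization might be responsible, although these explanations are unproven. You therefore need to see what happens when the native sequence is removed altogether.

First, build a version with valine at all 21 positions. Leave the boundary anchors, often tryptophans, together with the juxtamembrane regions and cytoplasmic lysines. Verify that surface expression resembles wild type, because a construct that cannot assemble or traffic answers nothing.

Second, stain it beside wild type and a tail truncation that resists the ligase. Take geometric means with ligase (P), without ligase (M) and from cells lacking the tagged protein (B). Susceptibility is 1 − (log P − log B)/(log M − log B), so zero means no loss and one means loss to background.

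Third, let that comparison govern your claim. A susceptible replacement shows that the exchanged side chains are unnecessary and your mutants probably interfere. Positions that were already valine need another scaffold, such as polyleucine. A resistant replacement supports sequence dependence, especially if a different ligase can remove it.

Fourth, mutate several residues just outside each end of the span, where specificity may also reside.

Fifth, examine your hits with a range of nonpolar and weakly polar residues. Recognition sites should reject nearly all of them and have sensitive neighbors three, four and seven positions away. Sporadic effects around the helix favor interference.

Finally, if the replacement resists, put candidate residues back and look for even modest recovery.

This approach rests on limited evidence with overexpressed ligases, so your replacement must settle the matter for the fly protein. Until then, say only that certain substitutions prevent downregulation. None of these assays will establish direct contact.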